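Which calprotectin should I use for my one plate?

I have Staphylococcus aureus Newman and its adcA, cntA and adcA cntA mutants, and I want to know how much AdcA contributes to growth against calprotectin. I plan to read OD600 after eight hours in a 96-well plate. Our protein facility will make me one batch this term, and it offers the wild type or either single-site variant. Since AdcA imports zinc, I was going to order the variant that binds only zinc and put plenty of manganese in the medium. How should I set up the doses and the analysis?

Order the wild-type protein, and leave out the excess manganese.

Native calprotectin has one site for zinc and another that takes zinc, manganese or ferrous iron. Disabling the second leaves manganese and iron free, and these appear to hinder zinc uptake by staphylopine, the broad-spectrum metallophore of the Cnt system. Your adcA mutant depends on that route. It can therefore fall behind with the variant, despite the halved zinc capacity, while keeping up with its parent against native protein. Excess manganese could recreate the same problem.

1. Fix the background metals. Start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc.
2. Choose doses that take the parent from no inhibition to strong inhibition. Include blanks and protein-free wells for every strain.
3. Subtract the blanks and calculate R = (OD with protein)/(OD without). Report the defect, 1 − R(mutant)/R(parent), separately for each protein and dose.
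4. If adcA shows no defect, look at your other mutants. Expect cntA to be sensitive. A double mutant that grows worse than either single mutant shows that the two systems overlap.
5. If you get more protein later, compare both single-site variants at equal concentration, which matches their nominal zinc capacity. A defect confined to the zinc-only variant points toward the freed metals.
6. To test that explanation, titrate manganese and iron separately at fixed zinc and protein, and see whether the defect widens. Include zinc-depleted controls without protein, since these metals may also harm zinc-starved cells in other ways.

The evidence for this effect is narrow, and the responsible metal is unknown, so you would have to measure its size in your conditions. The zinc-only variant remains useful for asking whether AdcA matters when other metals stay available.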